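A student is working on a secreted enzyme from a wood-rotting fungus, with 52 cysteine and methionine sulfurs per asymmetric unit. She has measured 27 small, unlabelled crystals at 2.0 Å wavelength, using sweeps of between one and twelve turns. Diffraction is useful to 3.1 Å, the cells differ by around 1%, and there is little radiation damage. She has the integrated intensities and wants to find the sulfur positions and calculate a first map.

Question 1. What would most people try first, and why might it mislead her?

Most would merge in AIMLESS and, seeing no anomalous signal, reject crystals or collect more. Yet Bijvoet differences here are only about 1%, and residual scaling errors can conceal them regardless of multiplicity. The same observations may yield almost no sites after one merging program and most of them after another.

Question 2. How should she combine the data?

She should index all 27 sets consistently and supply them unmerged to phenix.scale_and_merge, keeping Friedel mates separate. Its local scaling and data-set weighting are designed to retain anomalous differences. Lowering minimum_datafile_fraction from 0.30 to 0.05 keeps her short sweeps, provided that this is below her smallest-to-largest ratio of observation counts. Zero or slightly negative anomalous correlation in one crystal is no reason to remove it.

Next she should cluster cells with BLEND but merge each cluster in Phenix, because BLEND's synthesis mode calls AIMLESS. After comparison in phenix.anomalous_signal and SHELXC, she should keep the full merge unless a subset is clearly better, excluding only truly non-isomorphous crystals.

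Question 3. How does she judge the merge and finish?

Rough goals are a half-set anomalous correlation of 0.6 or more, multiplicity of a few hundred with mates separate, and overall I/σ well over 100. If the signal is still weak, she should add long, low-dose sweeps from good crystals.

She then passes the Phenix intensities to SHELXC, sets the cutoff where d″/σ falls to about 1.3–1.4 (noise gives 0.8), and runs up to 10,000 SHELXD trials. A detached high-scoring group on the plot of CCall against CCweak suggests a solution, which density modification must confirm. These guides have a narrow basis and say nothing about XSCALE, so she should also compare other merges of her data.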